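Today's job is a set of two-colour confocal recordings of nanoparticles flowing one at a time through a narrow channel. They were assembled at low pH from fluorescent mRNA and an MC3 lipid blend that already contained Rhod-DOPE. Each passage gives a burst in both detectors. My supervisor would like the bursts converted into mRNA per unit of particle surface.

Dividing by rhodamine won't give me that. Premixed Rhod-DOPE follows volume in these particles, probably because cationic MC3 pulls the anionic dye inside with the RNA during assembly. Changing the instrument doesn't change that. I'll report cargo/rhodamine as relative mRNA per volume and expect it to be nearly flat across sizes. For surface, I need a batch with labelled PEG-lipid. The evidence is narrow, so I'll plot log dye against log cargo for both batches, expecting slopes near 1 for rhodamine and 2/3 for PEG-lipid if loading is uniform.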